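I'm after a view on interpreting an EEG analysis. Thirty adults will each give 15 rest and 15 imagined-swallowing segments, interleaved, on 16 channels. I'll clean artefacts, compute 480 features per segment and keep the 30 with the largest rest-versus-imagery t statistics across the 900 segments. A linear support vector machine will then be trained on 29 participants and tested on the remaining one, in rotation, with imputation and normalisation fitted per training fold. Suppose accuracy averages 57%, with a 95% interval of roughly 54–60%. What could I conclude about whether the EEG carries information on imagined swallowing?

Each processing step needs checking for what else it passes to the classifier. Interleaving limits drift, and imputation and normalisation within folds keep test data out of training. Artefact cleaning could leave small throat or tongue movements, which would matter if a real difference emerged.

Feature selection, however, does more than reduce the feature count. It uses the labels of all 900 segments, including those of each held-out participant. Features are therefore chosen partly because their noise happens to separate that person's classes in the same direction as everyone else's.

The resulting bias can be roughly sized. With no real signal, the best 30 of 480 features would have absolute t statistics around 2.2, corresponding to class differences of about 0.15 standard deviations each. Thirty independent features of that size combine to about 0.8 standard deviations, giving apparent accuracy in the mid-sixties before fitting losses. EEG features are strongly correlated, which reduces this, but the mid-to-high fifties remains quite plausible from noise alone. The bias is thus comparable to the entire seven-point margin. The interval offers no protection, since it surrounds the biased estimate.

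This result would not show that the EEG carries information on imagined swallowing, nor that it carries none. Selection should be repeated inside each fold using only the 29 training participants, along with any tuning. That accuracy should be compared with a null distribution made by shuffling labels within participants and rerunning the whole pipeline. It will most likely fall towards 50%.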